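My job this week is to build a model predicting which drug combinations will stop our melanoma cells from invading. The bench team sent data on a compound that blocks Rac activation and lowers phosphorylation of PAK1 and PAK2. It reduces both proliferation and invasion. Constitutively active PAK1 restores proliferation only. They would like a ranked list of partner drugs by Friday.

Most people would start with one PAK node and wire invasion around it. But PAK2 stayed suppressed during that rescue and could be what drives invasion. My model might then recommend two drugs as independent when they hit the same branch.

I will request separate, isoform-specific PAK1 and PAK2 knockdowns with both readouts, plus a test of whether restoring Rac activity protects invasion during treatment. If it does, and invasion follows PAK2, I will provisionally connect them. Until then, I will rank partners under both wirings and flag where they disagree.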